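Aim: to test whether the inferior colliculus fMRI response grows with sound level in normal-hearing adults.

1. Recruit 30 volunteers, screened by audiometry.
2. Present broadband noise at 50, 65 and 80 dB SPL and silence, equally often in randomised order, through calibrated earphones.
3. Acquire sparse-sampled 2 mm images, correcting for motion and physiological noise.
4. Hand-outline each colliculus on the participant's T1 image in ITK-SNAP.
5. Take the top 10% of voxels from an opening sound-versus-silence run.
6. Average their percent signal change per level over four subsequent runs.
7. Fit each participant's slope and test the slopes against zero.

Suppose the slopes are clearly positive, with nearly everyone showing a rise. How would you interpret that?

The inferior colliculus is only roughly 6 to 8 mm across, so each side holds a few dozen 2 mm voxels at most, and the top tenth amounts to perhaps two to four. Such a small selection will be noisy and sensitive to misalignment. However, it comes from a separate run, so chance highs during selection do not carry into the level estimates. With randomised levels, imperfect placement should mainly weaken the slope.

Scanner noise can exceed the quietest stimulus even under hearing protection. Sparse sampling allows sounds to be presented in quiet gaps, and because the haemodynamic response takes roughly four to five seconds to peak, each volume is largely acquired before the response to its own noise develops. Any residue from the preceding volume is shared across conditions. It could reduce the 50 dB response and alter the curve's shape, but is unlikely to create a consistent rise.

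At the loud end, the 30 dB range represents a thousandfold increase in intensity, enough to saturate some neurons and perhaps engage the middle-ear reflex. Both effects would compress growth, so neither explains positive slopes.

Brainstem pulsation can rival a response of roughly 0.5 to 1%, but cardiac phase should be unrelated to a randomised level, and physiological noise and motion are corrected. Startle could track level, although repeated 80 dB noise should provoke little after habituation. The strongest voxels may also include veins, which would inflate the percentage change while still mostly reflecting nearby collicular activity.

Clearly positive slopes in nearly everyone can therefore be read, with high confidence, as showing that the fMRI response in the most sound-responsive part of the inferior colliculus grows with level between 50 and 80 dB SPL in normal-hearing adults. The risk of an artefact producing that pattern is low, and no change is needed.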